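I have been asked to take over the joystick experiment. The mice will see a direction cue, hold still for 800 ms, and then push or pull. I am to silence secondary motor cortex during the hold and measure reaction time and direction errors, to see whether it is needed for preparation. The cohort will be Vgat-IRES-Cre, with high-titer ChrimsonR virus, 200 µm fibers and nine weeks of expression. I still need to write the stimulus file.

My instinct is to pick a high frequency so that nobody can doubt the silencing. But in this exact preparation, nearby neurons are already fully suppressed at 10 Hz, and faster driving leaves inhibition behind when the train finishes. My hold ends just where the movement begins. If the cortex were still inhibited then, a slow push could reflect impaired execution, and I would be writing it up as impaired preparation.

So I want the least frequent pulses that do the whole job. Nine weeks clears the two-month minimum for expression, and my mouse line, virus and fibers match the conditions under which 10 Hz is established. I should label the file as cortex only. Anyone reusing it in the lateral superior colliculus would get partial silencing, as that area takes 20 Hz.

I will set the 635 nm laser to 2 mW with the meter at the patch cable tip. The file will contain eight 2 ms pulses at 10 Hz, starting at the beginning of the hold.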